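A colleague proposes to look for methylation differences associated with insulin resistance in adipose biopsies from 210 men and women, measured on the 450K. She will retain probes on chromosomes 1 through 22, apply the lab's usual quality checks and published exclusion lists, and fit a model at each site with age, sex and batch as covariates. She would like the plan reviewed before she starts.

A hurried analysis of such data could report an X-linked genetic artifact as a methylation difference, on the assumption that the polymorphic-probe list had screened every chromosome. Those lists vary greatly in X coverage, and the one from Chen 2013 has no X entries whatsoever. When a project tests that chromosome, I ask for the list's SNP reference and its X count against the manifest. An old reference, or a count of a few dozen or less, calls for a recent annotation.

This plan, however, keeps only chromosomes 1 through 22. No X probe will reach the model, so a list's coverage of the X cannot affect any of her results. Having both men and women in the cohort does not change that, and neither does adjusting for sex. Her array-wide removal of cross-reactive probes is also appropriate.

There is no need to audit X entries for this project. She should name the exclusion lists in her methods, as she normally would, and proceed with the analysis as proposed.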